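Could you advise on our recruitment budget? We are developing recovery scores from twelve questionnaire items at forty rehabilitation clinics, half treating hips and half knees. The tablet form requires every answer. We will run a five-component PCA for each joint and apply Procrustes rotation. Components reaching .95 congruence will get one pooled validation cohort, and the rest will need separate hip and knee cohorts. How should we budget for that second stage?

Most people would ask first about skipped items, but your form rules those out. I would look at the branch point, where a costly decision hangs on how well two independently fitted solutions match. A solution fitted to one sample is partly a portrait of that sample's noise. Turning its axes toward another solution doesn't remove the noise, and may leave common and particular features mixed. Resemblance therefore comes out lower than it really is.

For you, a pain component with identical loadings in hip and knee patients might show a congruence of .89. You would pay for two cohorts and lose a score that could compare the groups. With moderate noise, expect exactly shared components to miss .95 more often than not after Procrustes rotation, and still often after maximal congruence rotation.

Before committing the money, replace that rule with a combined analysis that measures the price of equal loadings. Standardize within clinics, and treat hips and knees as two clusters in a simultaneous component model. Fit six versions, running from all five components common to none, and find where freeing another component barely improves explained variance. Budget pooled validation for those still common at that point. Check that different starts agree, and keep a reserve for the neighbouring solution, since two similar specific components can be mistaken for a common one.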